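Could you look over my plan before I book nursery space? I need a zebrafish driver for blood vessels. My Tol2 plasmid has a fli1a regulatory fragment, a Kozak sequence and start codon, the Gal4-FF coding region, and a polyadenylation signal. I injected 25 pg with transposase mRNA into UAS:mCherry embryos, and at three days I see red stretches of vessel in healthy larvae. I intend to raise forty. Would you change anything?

I would keep this construct. Gal4-FF becomes a liability in gene traps where it lacks a start codon and must work as a fusion to whichever protein it lands in. There it can be too faint to yield lines, so I would choose Gal4-VP16. Yours starts its own translation and is made unfused, an arrangement in which Gal4-FF performs well. Raise your forty from the larvae with good vessel labeling, cross the adults to UAS:mCherry, and keep offspring from several founders, since expression varies with insertion site.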